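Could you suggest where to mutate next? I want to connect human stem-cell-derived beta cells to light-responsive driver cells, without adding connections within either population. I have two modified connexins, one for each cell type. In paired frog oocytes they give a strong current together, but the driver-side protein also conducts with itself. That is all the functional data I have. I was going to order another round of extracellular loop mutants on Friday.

Hold that order until you have tried the existing proteins in mammalian cells. Self-coupling in oocytes sometimes fails to carry over. Nobody knows why or how often, and the evidence is slim, so yours needs its own test.

First, mix separately transfected HEK293FT populations bearing green or far-red connexin fusions. Measure docking as the percentage of transfected single cells carrying both colours. Use roughly six replicates, pairing each protein with itself, its partner, Cx43 and Cx36. Include incompatible controls and verify surface expression.

Next, patch around ten Cx43/Cx45 knockout pairs per condition and compare their junctional currents with untransfected knockout pairs.

Keep your design if only the intended combination rises above background and the error bounds rule out leakage that would affect secretion. Order mutants if unwanted coupling remains.

Finally, put each protein alone into both of your cell types, alongside untreated and intended-pair cultures. Only the intended pair should change the response. Beta cells make Cx36, and docking tests cannot exclude your proteins coassembling with it.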